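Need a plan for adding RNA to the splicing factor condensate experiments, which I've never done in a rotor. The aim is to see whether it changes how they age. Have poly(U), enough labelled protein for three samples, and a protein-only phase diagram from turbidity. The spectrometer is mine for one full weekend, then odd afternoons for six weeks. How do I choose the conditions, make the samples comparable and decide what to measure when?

I'd make one protein-only sample, one at the RNA ratio giving maximum condensation, and one on the RNA-rich side that still pellets well. Find these with unlabelled protein, since RNA shifts the phase diagram. At fixed salt, pH and temperature, titrate 0.01 to 2 mg poly(U) per mg protein, checking turbidity, microscopy and supernatant protein by gel (RNA swamps A280).

Use one protein batch, one poly(U) lot and RNase-free buffer. Rehearse packing, then spin droplets directly into three sealed rotors and weigh them. Count age from mixing, and store them at one temperature with unspun, unlabelled companions for microscopy.

Stagger preparation over the weekend so each starts fresh, since solid can appear within hours. Record proton, INEPT, CP and quantitative direct carbon spectra immediately and at about 12 and 24 hours, fitting INEPT-based 2Ds between them. Keep spinning near 10 kHz and sample temperature constant.

Repeat the 1Ds around days 4 and 7, then weekly even if CP plateaus, reweighing to catch drying. Follow CP and INEPT as separate curves, each normalised to direct carbon. INEPT can rise and sharpen over weeks despite accumulated solid, probably because the remaining liquid protein tumbles faster. This doesn't hold for every condensate, so check linewidths, CP and your protein-only rotor before reading a rise as RNA dissolving solid. Save the last afternoons for DARR on whatever has hardened.

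With one rotor per condition, confirm differences by FRAP or salt dissolution on replicate companions. If the RNA-rich pellet is too small, duplicate the middle condition instead.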